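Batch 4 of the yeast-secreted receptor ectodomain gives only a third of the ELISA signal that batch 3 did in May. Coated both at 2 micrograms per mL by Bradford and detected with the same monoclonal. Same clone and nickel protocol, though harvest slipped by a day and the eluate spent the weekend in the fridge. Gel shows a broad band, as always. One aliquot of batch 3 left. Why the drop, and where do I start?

My best bet is proteolysis during the extra day of culture or the weekend in the fridge. Clipped protein still counts in a Bradford, and a broad band can hide the loss of an epitope. Next come a lower true coating concentration from extra host protein, aggregation in the eluate, and heavier glycosylation masking the epitope. The assay may also have drifted since May.

Start with both batches on one plate, coating twofold dilutions from 4 micrograms per mL. Thaw batch 3 once, take a few micrograms for this and the gels, and freeze the rest in small portions. If both read low, try fresh antibody, conjugate and substrate before blaming batch 4.

If only batch 4 is low, run both reduced, with and without PNGase F, for Coomassie and an anti-His blot. Smaller products after deglycosylation mean clipping, while less intact protein among untagged bands suggests contamination. A size difference that disappears points to N-glycans. If they look identical, check for aggregates by size exclusion.

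Size exclusion may rescue a dirty or partly aggregated prep, but remake a clipped or overglycosylated one. Harvest on time, add protease inhibitors, and desalt and freeze the day you elute.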